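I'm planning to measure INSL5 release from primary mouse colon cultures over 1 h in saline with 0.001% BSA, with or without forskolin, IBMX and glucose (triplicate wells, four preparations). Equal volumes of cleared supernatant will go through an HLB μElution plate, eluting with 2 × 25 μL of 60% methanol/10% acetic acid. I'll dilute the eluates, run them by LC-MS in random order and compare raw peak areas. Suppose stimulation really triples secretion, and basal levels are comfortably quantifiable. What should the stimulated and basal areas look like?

HLB is a reversed-phase polymer that retains peptides from aqueous solution while salts and glucose wash through. Acidic methanol then releases them. Well below the sorbent's capacity, the amount recovered is a roughly constant fraction of the amount loaded, and electrospray peak area is proportional to concentration within the linear range.

Without an internal standard, you might wonder whether differences in recovery could distort the comparison. Incomplete recovery alone would not, since recovering 60% from both groups leaves their ratio intact. To erase a threefold rise, the stimulated samples would have to be recovered consistently at a third of the basal efficiency.

Nothing here makes that likely. The samples have the same volume, saline and carrier protein, and go through the same plate. The BSA amounts to only 10 µg/mL, a light load for a few hundred microlitres on about 2 mg of sorbent, and it helps limit adsorption to plastic. Glucose is not retained, while forskolin and IBMX at usual concentrations add only micrograms and should be largely separated from INSL5 by the LC.

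Recovery will still vary from well to well, perhaps by roughly 10 to 20%. That is small beside a 200% increase, and triplicates average it down. Random injection order also keeps instrument drift from favouring either group.

The stimulated peak areas should therefore be about three times the basal areas and clearly separated from them within each preparation. Absolute areas may differ considerably between preparations because their L-cell numbers differ. Average the triplicates, calculate the stimulated-to-basal ratio for each preparation, and analyse the four log ratios. The fold changes should cluster around three.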